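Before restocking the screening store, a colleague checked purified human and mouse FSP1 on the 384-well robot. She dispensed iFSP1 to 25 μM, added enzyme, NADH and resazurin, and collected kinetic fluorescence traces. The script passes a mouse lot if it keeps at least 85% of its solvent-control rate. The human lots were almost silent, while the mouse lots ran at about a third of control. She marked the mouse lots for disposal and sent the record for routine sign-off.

The disposal should be put on hold, because these rates are what good mouse protein would be expected to give. The script assumes that selectivity in cells carries over to purified enzyme. In the NADH/resazurin reaction, however, iFSP1 has an IC50 of roughly 13 μM for mouse FSP1 and 0.33 μM for human. At 25 μM, about a third of mouse activity should survive. The main correction is to lower the dose, and the check should be rebuilt as follows.

1. Have the robot dispense a series covering about 0.01–100 μM, within the compound's solubility, against a verified lot of each enzyme. Match the solvent across wells and use the store's usual substrate concentrations, since changing them can shift IC50.

2. Subtract enzyme-free rates, normalize to solvent controls, and fit each series to fraction remaining = 1/[1 + ([I]/IC50)^h], with the slope h fitted too.

3. Program the identity wells at the square root of the product of the two IC50 values. This should be near 2 μM, where human enzyme keeps about 14% of its activity and mouse enzyme about 86%.

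4. Treat any retained high-dose well as weak supporting evidence. At 30 μM, unvalidated starting limits are no more than 10% remaining for human and 15–50% for mouse.

5. Set final limits from independent runs with both references on every plate, and confirm that their ranges are separate. Retest the held lots, sending borderline ones for full titration or intact mass.

If the script also includes a control inhibitor meant to work on both species, calibrate it against each enzyme. Similar binding affinities do not guarantee similar inhibition.

The potencies quoted here come from a single laboratory and may shift with construct or electron acceptor, so the robot's own curves should govern. Nothing in this result makes iFSP1 suitable for screens in mouse cells.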